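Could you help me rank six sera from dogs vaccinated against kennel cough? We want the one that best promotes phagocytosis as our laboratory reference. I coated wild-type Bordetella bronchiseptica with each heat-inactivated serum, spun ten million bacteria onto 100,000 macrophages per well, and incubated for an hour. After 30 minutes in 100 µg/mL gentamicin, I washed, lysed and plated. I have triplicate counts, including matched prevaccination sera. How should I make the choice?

The natural first move is to divide each count by its prevaccination partner and pick the largest ratio. However, your dose may leave bacteria alive on the cell surface. Baseline intracellular recovery can be around 1,000 colony-forming units (CFU) from your inoculum, while killing 99.9% would spare 10,000. Rinsing will not remove those that adhere, so your ranking could reflect attachment. I would repeat the experiment as follows.

1. Establish the dose, which matters most. Incubate the full inoculum in macrophage-free assay medium with 0.25, 0.5, 1 or 2 mg/mL gentamicin for 30 minutes at 37 °C, including serum-coated samples. Wash off the drug and plate all of each sample. Select the lowest concentration that gives no colonies on repeated attempts. Plan on 1 mg/mL, but trust your titration, since that value has little evidence behind it.

2. Infect at about 100 bacteria per cell for one hour with no spin. Centrifugation speeds necrosis, which exposes engulfed bacteria to gentamicin and could make a good serum look poor.

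3. Apply your chosen dose for 30 minutes at 37 °C. For 1 mg/mL, use 20 µL of 50 mg/mL stock per mL of final volume.

4. Sample the medium for lactate dehydrogenase before lysis. If release is above that of uninfected wells, cut the inoculum or infection time for all sera.

5. Wash, lyse in 0.5% Triton X-100 and plate. Percent recovery is 100 × recovered CFU / input CFU.

6. Multiply input by the cell-free surviving fraction. This background must lie far below your smallest count, including the prevaccination counts.

7. In parallel wells, add 40–100 nM bafilomycin A1 with the gentamicin. Higher counts suggest that lysosomal killing during treatment is concealing some uptake.

8. Rank the sera by their post- to prevaccination recovery ratios. Verify the leaders by microscopy that distinguishes surface from internal bacteria, because concentrated gentamicin might reach some internal ones.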